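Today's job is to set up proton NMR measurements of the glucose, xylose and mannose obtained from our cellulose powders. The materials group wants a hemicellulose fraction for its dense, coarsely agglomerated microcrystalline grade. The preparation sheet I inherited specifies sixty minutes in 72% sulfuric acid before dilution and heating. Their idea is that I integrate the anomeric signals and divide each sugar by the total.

Those ratios could exaggerate hemicellulose, because cellulose left solid after sixty minutes never reaches my spectrum. Agglomerated grades can resist the acid whichever detector follows. I'll ball-mill and dry this one, then give it four hours of room-temperature swelling. An internal standard will let me compare absolute amounts with the dry mass and state any deficit. As the timing is not well established, I'll prepare sixty-minute samples too and check both sets for sediment. Higher glucose with stable xylose and mannose justifies the wait, whereas declining xylose means I'm destroying sugar.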